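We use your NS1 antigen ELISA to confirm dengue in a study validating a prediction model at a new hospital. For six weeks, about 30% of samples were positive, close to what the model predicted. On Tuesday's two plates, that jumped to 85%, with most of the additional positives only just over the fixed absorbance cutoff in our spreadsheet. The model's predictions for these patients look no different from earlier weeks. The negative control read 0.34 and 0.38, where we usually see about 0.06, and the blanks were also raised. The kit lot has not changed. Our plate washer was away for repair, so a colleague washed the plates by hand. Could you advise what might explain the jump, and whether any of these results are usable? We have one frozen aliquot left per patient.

The likeliest cause is incomplete hand washing, which leaves conjugate behind and lifts weak signals over your fixed cutoff. Contaminated wash buffer or substrate is less likely.

Please treat both plates as invalid and repeat all their samples, as subtracting background cannot correct uneven washing. Earlier runs with valid controls stand.

Before thawing anything, run only blanks and controls with fresh buffer, ideally on the repaired washer. By hand, follow the insert's cycle count, fill wells completely, soak for 30 seconds and tap dry. If negatives stay high, try fresh substrate and conjugate, then contact us with the lot number and readings.

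Once negatives return to about 0.06, thaw each aliquot once and test in duplicate, calculating each plate's cutoff as the insert directs.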